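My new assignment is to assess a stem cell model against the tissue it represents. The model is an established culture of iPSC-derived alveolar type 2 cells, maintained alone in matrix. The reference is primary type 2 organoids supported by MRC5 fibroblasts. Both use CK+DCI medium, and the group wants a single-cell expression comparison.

I need each population to still be itself at harvest. Sharing feeders sounds fair, but a week of MRC5 suppresses SFTPC in the derived cells and sends some into a KRT17-positive transitional state, exaggerating their distance from the reference. I'll therefore keep them feeder-free. Counting back from one capture day, I'll allow roughly three weeks for primary organoids and one for derived cells, aiming for equal confluence. I'll disclose both differences. Since supporting evidence is limited, I'll pilot the timing and check both markers with and without feeders.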